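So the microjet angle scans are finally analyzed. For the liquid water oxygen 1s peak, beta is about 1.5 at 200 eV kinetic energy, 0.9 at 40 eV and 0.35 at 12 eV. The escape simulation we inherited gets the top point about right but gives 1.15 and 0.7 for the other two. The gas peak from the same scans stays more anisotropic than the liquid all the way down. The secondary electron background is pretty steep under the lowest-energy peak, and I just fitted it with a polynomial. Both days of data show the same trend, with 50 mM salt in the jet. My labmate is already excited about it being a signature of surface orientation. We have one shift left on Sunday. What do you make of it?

My bet is that the simulation underestimates elastic scattering, with a background error on top at 12 eV. Scattering pulls the liquid beta below the gas value, increasingly so at low energy. Orientation is a much weaker candidate, since the signal averages over several layers and O 1s emission is only indirectly sensitive to it.

Before Sunday, refit the 12 eV data with different windows and an exponential background, and take the spread in beta as a systematic error. A polynomial can swallow the peak's scattered tail, and would do so on both days. Then feed the simulation your measured gas betas and check whether its elastic cross sections come from amorphous ice. Those can randomize direction too slowly for the liquid, especially below 20 eV. Evidence on this is mixed, so test it by rerunning with liquid-derived elastic mean free paths and their matching angular distributions. These come partly from microjet data, so agreement only shows consistency.

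Next, vary the elastic to inelastic ratio. If a factor of about two recovers both points, you are within the cross section uncertainty. If not, the intrinsic beta may differ in the liquid, which hydrogen bonding can cause without any orientation.

Spend half the shift on 12 eV, measuring the background at each angle by raising the photon energy enough to move the peak out of the window. Use the rest for 25 and 70 eV, returning regularly to a reference angle to catch drift. A smooth shortfall that survives the measured background supports scattering.

Keep the jet grounded and watch the gas peak position and width, because stray fields bend slow electrons even with 50 mM salt.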